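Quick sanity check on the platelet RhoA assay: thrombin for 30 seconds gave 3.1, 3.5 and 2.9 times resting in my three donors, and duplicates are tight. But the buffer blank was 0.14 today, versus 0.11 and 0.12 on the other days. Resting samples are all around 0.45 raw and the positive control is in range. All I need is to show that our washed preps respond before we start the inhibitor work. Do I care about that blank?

No, that blank is fine. A shift of 0.02 to 0.03 is ordinary day-to-day variation, and a roughly threefold response in three donors, with tight duplicates and the positive control in range, shows that your washed preps respond.

Subtract each day's own blank as usual. Your resting signal is about 0.31 after today's correction, versus 0.33 or 0.34 with the earlier blanks, so the choice moves the fold change by less than 10%. I'd only check the washes and detection reagents if the blank kept climbing over successive runs.

Go ahead with the inhibitor work, with a few things held steady:

- Run resting and thrombin-stimulated samples, each with vehicle and inhibitor, on the same plate for each donor, so comparisons are paired.
- Match DMSO across tubes, ideally at 0.1% or less, since it can dampen platelet responses.
- Stagger the thrombin additions so every tube gets exactly 30 seconds, then lyse cold, clarify and snap-freeze promptly, because RhoA hydrolyzes its GTP quickly.
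- Keep platelet count and resting time after washing consistent, and vary the treatment order so that an aging prep doesn't look like inhibition.

If you have spare stimulated lysate, single-use frozen aliquots make a handy reference between plates.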